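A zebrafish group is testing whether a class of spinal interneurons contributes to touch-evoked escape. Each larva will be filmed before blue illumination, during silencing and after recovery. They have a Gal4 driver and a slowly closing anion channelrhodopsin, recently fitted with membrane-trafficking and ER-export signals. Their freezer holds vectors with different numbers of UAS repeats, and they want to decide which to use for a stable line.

Most people would pick the strongest vector, to be sure of silencing. To see why that can overshoot, write the number of surface channels as roughly N = E × f, where E is expression and f is the fraction delivered to the membrane.

Silencing requires N to exceed some threshold. Trafficking signals raise f, so the expression required falls in proportion: doubling delivery would halve it. Beyond that threshold, extra channels add little inhibition. Any dark conductance, response to stray light or cellular stress can still grow, although which of these disturbs behaviour is unknown. Escapes may therefore be abnormal before illumination, spoiling the reference for every later measurement.

Start with the weaker vector. Compare dark-reared larvae with driver-only and opsin-only siblings before giving activating light. If escapes are abnormal, exclude light leaks and lower expression. Raise it only if they are normal and silencing is inadequate.

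The defect is known from Aion in one fly circuit, where 5×UAS suffices and 20×UAS can impair responses. The right level in fish must be measured.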